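A frog egg cell making a light-driven pump yields a tiny current when illuminated. Attach a tag directly to the pump's C-terminal end, however, and the current can vanish, possibly because the tag obstructs pumping or delivery to the surface. Even a small tag can do it.

In yeast, an addition can have the opposite result. A cloned gene that runs on into its vector makes a protein with a foreign tail, and that protein may rescue a defect that the normal one cannot. Nobody knows how. In both cases, a seemingly incidental appendage decides the outcome.

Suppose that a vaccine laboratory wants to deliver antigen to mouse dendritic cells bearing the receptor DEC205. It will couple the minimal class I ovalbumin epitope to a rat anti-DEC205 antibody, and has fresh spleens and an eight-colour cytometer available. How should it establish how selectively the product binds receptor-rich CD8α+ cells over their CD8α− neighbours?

This antibody has an appendage too, and anything added to a protein can spoil existing contacts or supply new ones. The epitope corresponds to the pump's tag and the yeast protein's tail, so the receptor's distribution alone cannot tell us where the product will go.

The analogies don't give the direction of the change, but here it is known to be a gain. This peptide itself binds dendritic cells, even on ice. Cells lacking the receptor stain, and blocking the receptor removes only part of the signal, which invites a mistaken hunt for clumped antibody.

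The laboratory should stain both subsets with bare antibody, the conjugate, and an irrelevant antibody of the same isotype carrying as much peptide. After titrating to a dose below saturation, it should add 100 µg/ml unlabelled antibody, 15 µM free peptide, or both, 15 minutes before staining. Any attached oligonucleotide adjuvant adds another route and needs its own competitor. If free peptide lowers staining, rebuild with a longer peptide or, preferably, genetically fused whole ovalbumin, and confirm that receptor blockade now abolishes the signal.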